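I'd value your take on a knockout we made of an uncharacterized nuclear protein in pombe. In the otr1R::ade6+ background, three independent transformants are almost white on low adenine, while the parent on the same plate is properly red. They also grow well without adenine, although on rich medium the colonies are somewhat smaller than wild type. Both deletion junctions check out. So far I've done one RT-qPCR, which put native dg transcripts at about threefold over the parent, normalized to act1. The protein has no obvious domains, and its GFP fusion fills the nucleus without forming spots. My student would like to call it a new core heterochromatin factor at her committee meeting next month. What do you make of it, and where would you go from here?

The phenotype looks real, but "core" is premature. Threefold at dg is modest, as clr4 deletions usually give tens of fold or more. With slow growth and diffuse GFP, I'd bet on a general chromatin or RNA processing role.

I'd do these in order:

- Check the native ade6 allele. With ade6-DN/N, core mutants tend to be pink, and near-white can indicate a transcription or chaperone defect. Shades vary between labs, so plate beside a clr4 deletion with your allele.
- Repeat the RT-qPCR on all three transformants beside that deletion, measuring dg, dh and ade6, with no-RT controls and a second reference gene.
- Run H3K9me2 ChIP at the repeats and reporter. Loss at both supports a heterochromatin role, reporter-only loss suggests defective spreading, and retention suggests a downstream or indirect effect.
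- Backcross to confirm that whiteness follows the deletion, then complement it.
- ChIP the GFP fusion, since diffuse fluorescence doesn't exclude centromere binding.

For the committee, she can defend "a candidate regulator of pericentromeric silencing".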